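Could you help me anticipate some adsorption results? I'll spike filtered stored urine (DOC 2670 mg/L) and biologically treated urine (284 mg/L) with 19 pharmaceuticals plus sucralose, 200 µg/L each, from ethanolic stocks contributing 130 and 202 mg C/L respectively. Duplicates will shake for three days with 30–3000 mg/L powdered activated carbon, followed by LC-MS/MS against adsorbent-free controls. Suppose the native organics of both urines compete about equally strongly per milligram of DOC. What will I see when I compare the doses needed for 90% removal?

Let's start with the competition. At trace concentrations, the carbon dose for a given percentage removal scales roughly with the competing organic load. With equal competition per milligram, we get 2670/284, or about 9.4.

Now suppose that prediction fails although our adsorbent-free controls look perfect. They cannot reveal competition on the carbon, so we should ask what else we added. Ethanol raises the DOC to 2800 and 486 mg/L, which would shrink the ratio to 5.8 if it competed like the native organics. But ethanol is small, fully miscible and weakly adsorbed, and at roughly 0.03–0.05% by volume it is a negligible cosolvent. It should barely affect uptake. The spiked compounds adsorb strongly, but total only 4 mg/L, so they should narrow the gap only modestly.

We could also run out of carbon. Our top dose supplies about 1.1 mg per mg of native DOC in stored urine, against 10.6 in treated urine. That is marginal for weak adsorbers, and treating 3000 mg/L as their endpoint would understate the difference. It limits which ratios we can measure without changing the underlying comparison.

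We should see stored urine needing roughly nine to ten times more carbon for 90% removal, with some scatter among compounds. The curves should approximately overlap when plotted against carbon dose per milligram of native DOC, excluding ethanol. Weak adsorbers, probably including sucralose, may fall short of 90% in stored urine, and for those we report a required dose above 3000 mg/L.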